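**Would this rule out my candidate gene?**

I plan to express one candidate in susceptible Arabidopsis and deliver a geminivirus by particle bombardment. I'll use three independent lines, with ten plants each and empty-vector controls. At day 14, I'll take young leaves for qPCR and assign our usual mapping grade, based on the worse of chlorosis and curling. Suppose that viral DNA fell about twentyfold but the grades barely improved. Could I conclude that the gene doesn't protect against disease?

**Best answer**

People will ask whether the gene merely blocks Agrobacterium delivery, but bombardment involves no bacteria.

The trouble lies in collapsing distinct observations into one category, which erases differences confined to one of them. The FRAX bone fracture calculator has a related weakness. It enters one old fracture and several as the same "yes", and so underestimates risk in the people with several.

Your grade similarly files a green, curled plant alongside a yellow, curled one. Taking the worse symptom means that whichever persists sets the result. You would underestimate protection, and might resume searching for a gene that you already had.

So no, that conclusion wouldn't follow. An individual gene can supply just part of a donor's resistance, lowering virus tenfold or more and nearly eliminating chlorosis while the leaves still curl. This is known from one system, so let your own plants show which symptom responds.

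Keep two blind scores of 1 to 5, with no sum or maximum. Compare each with the empty-vector controls and see which follows viral load. If the lower load and one milder symptom recur across independent lines, in a repeat with that symptom specified beforehand, you have resistance with incomplete protection.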